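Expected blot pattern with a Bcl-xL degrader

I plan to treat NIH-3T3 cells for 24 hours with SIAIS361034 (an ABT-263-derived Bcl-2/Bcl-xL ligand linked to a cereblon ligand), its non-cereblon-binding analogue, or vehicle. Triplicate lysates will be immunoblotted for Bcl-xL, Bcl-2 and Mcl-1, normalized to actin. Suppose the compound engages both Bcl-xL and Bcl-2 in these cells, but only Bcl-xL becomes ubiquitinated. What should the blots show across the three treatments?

Binding alone does not remove a protein. The degrader has to hold its target against cereblon in a geometry that allows ubiquitin transfer, so under your assumption only Bcl-xL is sent to the proteasome. The analogue can occupy both targets but cannot recruit the ligase.

One concern is that the cereblon ligand could degrade other proteins on its own. To alter these blots, it would have to remove something that substantially controls their abundance, such as the translation factor GSPT1, whose loss can lower short-lived Mcl-1. That is unlikely here, because mouse cereblon supports degradation of the classic glutarimide neosubstrates poorly while still working with bifunctional degraders. It would matter more if you later attributed a phenotype to Bcl-xL loss.

Another possibility is that apoptosis changes the bands indirectly, for example through caspase cleavage of Mcl-1. This would require considerable cell death, and unstressed fibroblasts generally tolerate Bcl-2 and Bcl-xL inhibition because Mcl-1 still protects them. Any such effect, or a compensatory rise in Mcl-1, should be small at ordinary doses.

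You should therefore see a markedly weaker Bcl-xL band with SIAIS361034, while the analogue leaves it at about the vehicle level. Bcl-2 should be similar across all three treatments despite being engaged, and Mcl-1, which the ABT-263 moiety does not appreciably bind, should also be essentially unchanged, as should actin. The depth of Bcl-xL loss will depend on dose, but that pattern would support selective, cereblon-dependent degradation of Bcl-xL among the three proteins.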